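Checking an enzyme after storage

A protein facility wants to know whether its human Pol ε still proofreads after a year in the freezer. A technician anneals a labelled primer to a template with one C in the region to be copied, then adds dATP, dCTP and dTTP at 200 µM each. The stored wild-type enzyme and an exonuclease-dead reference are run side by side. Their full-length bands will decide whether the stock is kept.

A quick verdict from these lanes could condemn good enzyme. Without dGTP, healthy human Pol ε passes template C about as readily as the exonuclease-dead form, mostly by inserting A.

Instead, use a template with a single A, G or T and withhold its complementary nucleotide. Supply the other three at 200 µM, with DNA in several-hundredfold excess over activity-matched enzymes. Compare full-length / (full-length + stalled), which should be lower for a stock that proofreads. Findings vary between laboratories, so first confirm the separation with fresh wild-type enzyme.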